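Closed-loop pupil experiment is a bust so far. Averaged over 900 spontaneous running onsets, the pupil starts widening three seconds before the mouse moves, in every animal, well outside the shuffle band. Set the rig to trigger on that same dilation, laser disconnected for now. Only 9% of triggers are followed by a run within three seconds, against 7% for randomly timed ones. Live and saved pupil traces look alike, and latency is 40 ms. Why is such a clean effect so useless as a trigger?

Your average shows that dilation tends to precede runs, but a trigger needs runs to follow most dilations. Pupils widen with many arousal fluctuations that never lead to running, and aligning to runs hides all of those. The shuffle doesn't test that. Even the three second lead may just reflect how slowly arousal and pupil size change, without any run being planned.

Replay your saved sessions, find every dilation during stillness, and plot run probability against dilation size and slope, using only past samples. Try requiring several seconds of immobility and adding whisking or facial motion, then test on held-out sessions against random triggers matched for time spent still.

If prediction stays near 9%, drop pupil as a run predictor. Trigger on the first wheel movement to perturb runs as they begin. To test initiation, randomly interleave laser and sham during stillness and compare run rates, allowing many hundreds of trials per condition.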